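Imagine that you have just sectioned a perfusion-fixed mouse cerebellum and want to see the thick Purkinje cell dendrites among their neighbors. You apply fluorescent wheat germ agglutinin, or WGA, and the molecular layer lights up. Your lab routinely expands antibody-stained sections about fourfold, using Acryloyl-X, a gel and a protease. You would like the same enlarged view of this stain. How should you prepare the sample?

WGA has few lysines, and lysine amines are the main handles by which Acryloyl-X ties proteins into a gel. Much of your brilliant stain can therefore rinse away, even where antibodies survive well. That loss comes on top of the 64-fold dilution.

So hand the pattern to something with anchors of its own. Permeabilize lightly, leave the section overnight in biotinylated WGA, and wash. Next, give it acrylamide-modified streptavidin overnight, and wash again. Reasonable, though unvalidated, concentrations are 5–20 and 10–20 µg/mL respectively. Keep free biotin away, because you need the spare sites later. Now use Acryloyl-X and form the gel, which incorporates the streptavidin. Digest, clear out the protease, and add about 1 µM biotin-coupled fluorophore overnight. Then wash and expand. Aim for major dendrites, as the finest axons will elude you.

Laboratories have had mixed outcomes, so test this yourselves. Expand a directly stained section and one without WGA alongside it, compare signal and background at several depths, and pick your exposures from those gels.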